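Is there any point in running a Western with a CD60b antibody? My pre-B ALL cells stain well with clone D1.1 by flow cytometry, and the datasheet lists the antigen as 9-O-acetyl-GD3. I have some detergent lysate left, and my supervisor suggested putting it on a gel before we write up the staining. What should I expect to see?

Best answer: Most people would predict a blank membrane because the named antigen is a small lipid, but that overlooks similar sugars on proteins. Protein-bound 9-O-acetyl sialic acid can withstand electrophoresis and transfer. Expect many bands, including ones around 100 and 75 kDa. This also means you cannot attribute your flow signal entirely to ganglioside.

Run the gel and probe neighboring strips with D1.1, anti-nucleolin and an esterase-inactive hemagglutinin-esterase Fc reagent, which binds 9-O-acetyl sialic acid. The 100 kDa band is attributed to sialylated nucleolin, although the evidence is less direct for D1.1 than for M-T6004. Check by immunoprecipitating nucleolin and blotting it with your clone. Unknown bands need mass spectrometry, and your pattern may differ.

Don't assume that every band is O-acetylated. Pretreat replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. Loss of Fc reagent binding only after active enzyme demonstrates the modification. Repeat with D1.1 to learn whether it needs that group.

To report the lipid itself, run a thin-layer immuno-overlay on a lipid extract prepared without alkali.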